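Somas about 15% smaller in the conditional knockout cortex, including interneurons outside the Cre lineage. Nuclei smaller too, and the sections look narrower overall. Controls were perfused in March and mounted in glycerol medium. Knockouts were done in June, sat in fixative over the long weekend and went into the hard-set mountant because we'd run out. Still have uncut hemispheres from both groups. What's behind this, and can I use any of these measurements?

This is most likely processing shrinkage, given that nuclei, cells outside the lineage and whole sections are all smaller. Hard-set mountant and longer fixation can both contribute. Because processing is confounded with genotype, these sizes can't support a knockout effect, even after rescaling.

- Cut the spare hemispheres together, stain them in one batch, mount in glycerol medium with spacers, and measure blind.
- Put adjacent sections in hard-set medium to isolate the mountant's contribution.
- If the difference persists in glycerol, it could still be fixation or storage, which the spare hemispheres share. Confirm with new littermates perfused together and postfixed identically.

Your existing data can give a provisional ratio of pyramidal to interneuron soma size within each section. Total stereological counts should also hold up, but densities and cortical thickness won't.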